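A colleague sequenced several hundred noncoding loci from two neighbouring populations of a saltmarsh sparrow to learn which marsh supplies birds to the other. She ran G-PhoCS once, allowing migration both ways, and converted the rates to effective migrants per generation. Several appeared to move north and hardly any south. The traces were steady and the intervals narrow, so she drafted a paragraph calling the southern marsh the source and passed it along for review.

Most people would check the traces and trust the larger rate, as she did. Above roughly one migrant per generation, however, another run can change the magnitude and reverse the direction, probably because nearly panmictic populations retain little record of which way lineages moved. Both rates are therefore suspect. She should run at least three differently seeded chains and show each separately. Naming a source also requires matched simulations that recover one-way migration without making symmetric migration look lopsided. Until both checks pass, her paragraph should report high gene flow of unresolved direction.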